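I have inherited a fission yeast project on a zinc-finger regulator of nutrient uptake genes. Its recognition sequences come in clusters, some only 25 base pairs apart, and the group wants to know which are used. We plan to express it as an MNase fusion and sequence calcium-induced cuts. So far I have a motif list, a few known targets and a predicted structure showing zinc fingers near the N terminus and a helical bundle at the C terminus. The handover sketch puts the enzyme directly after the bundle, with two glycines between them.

I should use the established linker of about 33 residues, and choose the tagged end by its position relative to DNA. Two glycines would keep the enzyme near the bundle, but the bundle could be nowhere near the motif, and I might get no cleavage. On a long floppy tail, trimming would probably make little difference. Neither case promises sharper cuts.

My order of work will be as follows.

1. I will keep the whole linker, including triple FLAG and cloning residues, ahead of mature MNase, residues 83–231.
2. I will inspect what separates the fingers from each terminus. Given the bundle, I will build an N-terminal fusion too, since switching ends can change which flanks are cut. Any short version gets tested next to its long counterpart.
3. I will confirm calcium-dependent cleavage before making derivative strains, whatever growth and blots suggest. Abundant factors should smear genomic DNA by about 2.5 minutes, while free nuclear MNase barely does. If mine is scarce, I may need to check cutting at known targets.
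4. I will sample from 10 to 60 seconds and select the best signal over background at those targets. Around 30–40 seconds is typical for abundant factors, whereas minutes bring in background and weak motifs.
5. At each base, I will calculate end count × genome size ÷ mapped fragments, then subtract the same quantity for free MNase.
6. I will average that signal over strong, isolated motifs in a common orientation. One bound protein may cut on one side, both sides or within a bipartite motif, so I need this shape, plus single-motif mutations, to read the clusters.

The linker guidance rests on a handful of budding yeast proteins, with composition varying along with length and intermediate lengths untested. I am treating 33 residues as a starting point, and my own cleavage check will show whether it transfers.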